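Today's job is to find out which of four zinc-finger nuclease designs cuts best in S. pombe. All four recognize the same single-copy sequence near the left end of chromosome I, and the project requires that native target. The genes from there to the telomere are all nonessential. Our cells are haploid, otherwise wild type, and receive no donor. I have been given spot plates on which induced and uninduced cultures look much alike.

Healthy spots could hide excellent cutting. A broken tip can be discarded while degradation reaches a repeat many kilobases inward, where recombination supplies another end. That is only plausible for this arm, so I'll map survivors by PCR.

Since the target must stay, I'll insert a marker on its telomere side, induce without selection, recover colonies without inducer, and replica-plate. My score is the fraction losing the marker minus uninduced background. I'll confirm losses by PCR to exclude silencing, and validate the ranking against early qPCR across the target.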